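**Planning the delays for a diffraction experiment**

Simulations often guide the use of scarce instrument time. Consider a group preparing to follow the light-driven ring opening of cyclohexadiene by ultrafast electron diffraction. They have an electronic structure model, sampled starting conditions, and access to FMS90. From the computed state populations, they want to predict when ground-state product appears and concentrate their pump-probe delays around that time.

A delay schedule inherits any error in the simulated transfer rate. One avoidable error comes from increasing the overlap threshold, omax, in pursuit of a fuller basis. FMS90 admits a child function only when its absolute overlap with the parent exceeds omax at the spawning point and its absolute overlaps with existing functions fall below omax after back-propagation. The first requirement becomes severe near 0.9, and the second near 0.1. Both extremes can make product appear too late, even with excellent energy conservation.

Base the schedule on a value from 0.4 to 0.6. Because this is an empirical range, repeat identical starting conditions at both ends, and trace any disagreement to the requirement that is rejecting children.

The coupling threshold, csthresh, can shift the timing even more. Place it at the onset of the coupling peaks seen in low-threshold pilot trajectories. Retain the standard widths and keep poptospawn no higher than 0.01. Finally, allow extra delays on either side of the predicted rise, since a stable simulation may still be inaccurate.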